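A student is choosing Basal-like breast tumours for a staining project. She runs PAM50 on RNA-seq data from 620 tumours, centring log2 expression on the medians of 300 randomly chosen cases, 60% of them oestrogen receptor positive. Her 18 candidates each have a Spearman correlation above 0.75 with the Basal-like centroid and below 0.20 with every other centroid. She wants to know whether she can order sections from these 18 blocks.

**1. Under what conditions would another random reference change a call?**

A new draw shifts the gene medians slightly, which can reverse the ranking of two nearly tied centroids. Across a typical cohort, expect this to affect about one tumour in twenty. Where those tumours matter, it helps to classify once, average the whole-cohort subtype means with equal weights, and classify again against that average.

**2. Are her candidates at risk?**

They are not, because Basal-like leads by more than 0.55 in every case. The small shifts produced by redrawing 300 reference tumours will not close such a gap. Other members of the cohort may be borderline, but her project does not use their labels.

**3. What should she do next?**

She should accept the highest correlation as usual and order the sections, since recentring would not alter her selection. She should keep the medians, the reference sample identifiers and the correlations with her records. These document a clear match to the centroid, although they do not predict how the tissue will stain.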